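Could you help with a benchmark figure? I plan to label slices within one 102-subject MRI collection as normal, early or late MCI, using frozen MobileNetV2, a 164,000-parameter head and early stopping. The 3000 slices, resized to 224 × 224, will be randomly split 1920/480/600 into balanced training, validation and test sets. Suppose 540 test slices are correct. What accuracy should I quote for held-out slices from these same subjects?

Quote **90.0% accuracy (540/600)**, with an approximate 95% confidence interval of 87% to 92%, against a chance level of 33.3%.

A single split could be lucky or unlucky, but with 600 test slices the scope for that is small. The binomial standard error is √(0.9 × 0.1/600), or about 1.2 percentage points. Another split and training run would typically move the figure by roughly one or two points, which would matter for ranking nearly tied models but leaves a benchmark of about 90% intact. The classes are balanced, so no majority class inflates the score, and early stopping on the separate validation set leaves the test slices untouched.

Splitting at the slice level puts the same people in training and testing, which matches the question you are asking, since you want performance on further slices from these subjects. A suitable caption would be: "Three-class accuracy was 90.0% (540/600; 95% CI approximately 87–92%) on held-out slices from the same 102-subject collection, using a random slice-level split."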